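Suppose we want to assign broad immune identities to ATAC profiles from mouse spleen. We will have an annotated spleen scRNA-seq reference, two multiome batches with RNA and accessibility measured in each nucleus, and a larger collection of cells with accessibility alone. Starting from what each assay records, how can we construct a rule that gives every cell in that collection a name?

ATAC records fragments from open DNA. A diploid cell has only two copies of most loci, and capture is incomplete, so most peaks have zero counts in any one cell. The reference records transcripts instead. Connecting them calls for two mappings, joined by multiome cells acting as a bridge.

The obvious ATAC input is the peak matrix. Yet in healthy human marrow, peaks misclassify broad types more often than accessibility pooled by gene, with either Seurat bridge integration or partial least squares (PLS). Pooling probably dampens sampling noise, but that explanation is unconfirmed, and peaks might just need better tuning or a larger bridge. For mouse spleen, the advantage is something to check.

1. Define gene activity as G(i,g) = the number of fragments from cell i in gene g's window, conventionally its body plus 2 kb upstream. Use identical windows and normalization for bridge and query.
2. Express the reference identities numerically: Y(i,k) = +1 if cell i has label k, and −1 otherwise.
3. Fit a PLS model f predicting Y from reference RNA. One component per label is a workable start.
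4. Since the bridge has RNA, calculate S = f(bridge RNA). Rescale S as the Φ-Space package does, leaving it continuous.
5. Since those same cells have ATAC, fit a second PLS model h predicting S from G(bridge).
6. Calculate h(G(query)), rescale again, and assign each cell its highest-scoring label.

To test the input choice, label both multiome batches from RNA using the reference's names. Bridge with one and predict the other from ATAC alone, once per input, holding the reference and cells fixed. Swap batches, then compare each type's error and the mean across types. This ranks the inputs without testing the noise argument. Use gene activity for the spleen cells unless peaks consistently match or beat it on the types you need.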